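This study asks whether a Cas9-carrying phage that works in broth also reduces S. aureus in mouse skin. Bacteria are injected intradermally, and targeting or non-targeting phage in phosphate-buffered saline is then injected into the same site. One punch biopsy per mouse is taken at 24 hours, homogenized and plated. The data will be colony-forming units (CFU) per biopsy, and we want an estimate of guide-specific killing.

Compare targeting with non-targeting phage directly, using the saline groups as designed. Convert each count to log₁₀ CFU, then subtract the targeting mean from the non-targeting mean. Report that difference with a Welch 95% confidence interval, treating the mouse as the experimental unit. A difference of one corresponds to a tenfold reduction.

The vehicle would be a concern if the dose sat on exposed, intact skin. There, a little liquid evaporates in about a quarter of an hour, probably curtailing the hours of Cas9 expression and action needed for killing, and a hydrogel is advisable. In this study both bacteria and phage are placed within the dermis, where tissue fluid keeps them hydrated. No gel arm or drying measurement is needed.

Plot every animal, state the plating detection limit, and show whether conclusions depend on how counts below it are handled. If the reduction is small, review stock titer, injection placement and the susceptibility of survivors. Conclusions will apply to intradermal treatment only.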